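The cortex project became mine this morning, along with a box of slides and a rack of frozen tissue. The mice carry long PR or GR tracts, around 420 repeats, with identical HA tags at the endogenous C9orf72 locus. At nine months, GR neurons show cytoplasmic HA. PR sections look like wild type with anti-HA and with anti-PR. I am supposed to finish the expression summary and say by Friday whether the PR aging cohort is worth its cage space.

I cannot close a cohort on these slides. They are what I would expect even from a working line, because long polyPR driven by a native promoter can be present without staining. The GR result shows that the HA protocol works, but says little about detecting the tag on polyPR. The second antibody adds less than it seems to, as both stains fail if fixed tissue offers too little accessible epitope. Stainable patient inclusions and short overexpressed PR are different cases.

The answer is in the freezer, and this is my order of work.

1. I will make denatured lysate from all three genotypes by homogenizing cortex in RIPA plus 2% SDS, sonicating, and taking the supernatant after 20 minutes at 13,000g at room temperature.

2. I will run a sensitive sandwich immunoassay for each dipeptide. This matters most. PR signal must exceed wild-type background and be absent from GR mice. Uncalibrated readings will not rank the two proteins.

3. Alongside that, I will do quantitative RT-PCR with an upstream exon-junction primer and a tag primer, giving the same repeat-free, knock-in-specific product in both lines. ΔCt is target minus housekeeping Ct, ΔΔCt is that value minus the GR average, and relative expression is 2^(−ΔΔCt).

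4. I will repeat a small staining run with both antibodies, including GR cortex and, ideally, a section known to contain polyPR aggregates. I will score compartments only if something rises above wild type.

Should the lysate be negative, I will examine assay sensitivity and repeat integrity before recommending anything. Should it be positive, the cohort stays, since unstainable polyPR can still accompany motor neuron loss with age. The summary will put the blank images next to both assays and state that the protein is made but its location is unknown.

I will not claim a mechanism. Evidence is slim, and an unrecognized soluble conformation and lower abundance both remain possible.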